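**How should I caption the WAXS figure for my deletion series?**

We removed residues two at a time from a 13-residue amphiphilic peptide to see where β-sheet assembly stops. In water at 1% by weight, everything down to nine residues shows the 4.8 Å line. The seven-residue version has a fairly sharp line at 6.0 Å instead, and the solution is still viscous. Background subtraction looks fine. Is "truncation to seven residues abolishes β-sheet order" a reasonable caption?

**Best answer:** That claims more than you have measured. Peptide fibrils can be built from β-sheets and still show nothing at 4.8 Å. An oblique arrangement may suppress the reflection while leaving the distance between strands intact. Your 6.0 Å line might be the repeat between stacked sheets, which can be tighter than the customary 8–12 Å.

With your present data, use this caption: "The seven-residue peptide packs differently. Its 6.0 Å reflection may arise from sheet stacking, and β-sheets are not excluded."

To say more, get an amide I infrared spectrum in D₂O after removing trifluoroacetate. Use the same concentration, acidity, counterion and sample age as for WAXS. A strong, narrow band around 1620 cm⁻¹ points to β-sheets. Then confirm fibrils with cryo-electron microscopy and small-angle scattering. If both checks succeed, your series has not yet reached the point where sheet assembly stops. If the band is missing, consider another conformation.

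Keep the word "may" either way. Few peptide families support the stacking assignment, and checking it takes diffraction from aligned samples.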